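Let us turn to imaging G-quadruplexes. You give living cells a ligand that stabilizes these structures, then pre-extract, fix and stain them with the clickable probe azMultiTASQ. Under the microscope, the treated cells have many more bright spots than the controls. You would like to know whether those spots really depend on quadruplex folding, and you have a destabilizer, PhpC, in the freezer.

You might expect PhpC to remove spots, but here it can add them, sometimes severalfold in the cytoplasm. Comparing both compounds with ligand alone can therefore hide suppression. That rise rests on sparse evidence, so measure your own baseline. Count spots with vehicle, ligand, PhpC, and PhpC followed by ligand. Divide ligand by vehicle, then divide the combination by PhpC alone. You are looking for a clear rise in the first ratio and a smaller one in the second. Because higher baselines shrink ratios, check that the ligand also adds fewer spots.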